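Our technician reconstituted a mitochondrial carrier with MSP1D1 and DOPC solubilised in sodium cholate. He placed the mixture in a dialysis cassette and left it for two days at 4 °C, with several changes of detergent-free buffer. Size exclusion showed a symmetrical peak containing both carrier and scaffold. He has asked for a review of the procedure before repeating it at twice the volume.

The procedure is sound, and he should keep it cold. Low temperature becomes a problem when methyl-β-cyclodextrin removes the detergent rapidly. Even fluid DOPC then assembles poorly, and 10–15 minutes at 30 °C is preferable. He used dialysis, which withdraws cholate over many hours, so that concern gives no reason to warm his carrier. DOPC is fluid at 4 °C, and his peak is consistent with good assembly. He can double the batch at the same ratios, scale up the dialysis buffer, and check the column fractions as before.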